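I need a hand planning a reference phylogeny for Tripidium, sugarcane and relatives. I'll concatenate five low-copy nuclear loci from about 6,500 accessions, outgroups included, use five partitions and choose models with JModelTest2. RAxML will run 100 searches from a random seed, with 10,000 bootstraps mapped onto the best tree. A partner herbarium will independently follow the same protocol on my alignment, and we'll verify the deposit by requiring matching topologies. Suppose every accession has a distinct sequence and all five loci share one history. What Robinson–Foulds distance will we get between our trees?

I'll start with what each step does besides its intended job. Sharing the alignment removes alignment differences, and concatenation adds no conflict because the loci share one history. JModelTest2 should give both teams the same or similar models. The bootstraps only annotate the best tree, so even 10,000 cannot stabilise its topology.

The alignment also limits resolution. Five loci probably supply a few thousand sites, while an unrooted binary tree of 6,500 tips has 6,497 internal branches. Distinct sequences can differ only by private substitutions, which say nothing about branching order. Among such close relatives, I expect many internal branches to have no supporting change. RAxML still writes a fully bifurcating tree, resolving these ties arbitrarily.

Then there is the seed, which looks like bookkeeping but determines the starting trees and hence where the heuristic searches finish. Could 100 searches overcome that? For a small, informative dataset they often would. Here, both teams would have to find the same tree among an enormous number of tied or nearly tied alternatives, and one differing split is enough to fail the check.

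So with independent seeds I expect a Robinson–Foulds distance well above zero, roughly in the thousands out of a maximum of 12,994, though the exact value needs a run. The trees will probably have similar likelihoods and agree on well-supported major clades, yet your verification will fail even with a perfect deposit.

I would verify the files by checksum and have the partner rescore your deposited tree under the same models. For an exact rerun, I would fix the seeds, RAxML version and build, commands and thread settings, ideally in a container. To check scientific agreement, I would compare independent trees after collapsing near-zero-length and poorly supported branches, looking for strongly supported conflicts.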